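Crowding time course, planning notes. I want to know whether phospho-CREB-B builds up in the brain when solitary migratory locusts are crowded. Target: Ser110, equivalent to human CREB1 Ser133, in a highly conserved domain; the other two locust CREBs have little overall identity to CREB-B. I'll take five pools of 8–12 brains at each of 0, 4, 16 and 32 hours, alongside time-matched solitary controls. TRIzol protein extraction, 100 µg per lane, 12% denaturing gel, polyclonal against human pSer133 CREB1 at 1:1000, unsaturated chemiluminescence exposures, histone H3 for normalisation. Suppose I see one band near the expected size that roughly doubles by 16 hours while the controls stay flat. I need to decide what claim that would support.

If this result proved wrong despite flat controls and even H3, the likeliest culprit would be band identity, since neither control tells you what the antibody binds. Low overall identity to the other CREBs is only partly reassuring, because the antibody sees a short phosphopeptide. However, that motif belongs to the kinase-inducible domain characteristic of the CREB1/ATF1 branch, and CREB-B conserves it. An impostor would need a similar phosphoepitope, nearly the same size and enough crowding-responsive signal to dominate your only band. That is possible but unlikely. Checking the other two sequences for the motif is quick, and CREB-B knockdown would confirm the assignment.

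H3 also cannot distinguish more phosphorylation per molecule from more CREB-B protein. Sixteen hours is ample for expression to double, so this limits the mechanism you can claim, but either route would be the build-up you are asking about.

You could reasonably report that crowding raises brain Ser110-phosphorylated CREB-B about twofold by 16 hours, relative to H3 and time-matched solitary controls, as detected with an antibody to the conserved human site. Claiming a greater phosphorylated fraction would require a total CREB-B blot, and claiming that it drives gregarious behaviour would require perturbing it.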